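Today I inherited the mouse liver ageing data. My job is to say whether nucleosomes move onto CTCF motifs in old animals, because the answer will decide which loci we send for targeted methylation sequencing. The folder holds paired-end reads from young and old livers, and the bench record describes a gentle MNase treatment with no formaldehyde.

I cannot choose loci from a standard mononucleosome track. With this preparation, bound CTCF may leave 122–137 bp fragments, so its replacement by a nucleosome could look like little change. I will follow those separately and map the neighbours with 162–188 bp, skipping the 147 bp class.

Reports from elsewhere are inconsistent, so I will check lengths against motif position in whichever age group binds more strongly. Fragile nucleosomes could also sit centrally. My shortlist stays provisional until we have CTCF ChIP at both ages and H3 ChIP after gentle and harder digestion.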